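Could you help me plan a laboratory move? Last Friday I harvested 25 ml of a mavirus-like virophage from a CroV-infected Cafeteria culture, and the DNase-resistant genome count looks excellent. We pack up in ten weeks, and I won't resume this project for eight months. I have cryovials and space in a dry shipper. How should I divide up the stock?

Your whole stock consists of free particles, and these reportedly stop being infectious once frozen. That claim has little data behind it, but I would not risk the isolate. Ship it integrated in frozen cells.

Start this week, as refrigerated filtrate is normally used within a fortnight. Pass it through 0.22 µm filters twice, then try several doses on Cafeteria that has no inducible virophages. Leave CroV out. Subculture on alternate days for a week, and measure polymerase B in washed cells. From a culture with 0.1–0.3 copies per genome, seed several plates at 0.3 cells per well. Freeze the positive clones and their unmodified parent with a protocol you trust. CroV should travel at 4 °C, and someone must renew it every few months.

Rehearse recovery before packing. Thaw a clone, add CroV at a multiplicity of 0.01–0.1, and filter twice after 90% of cells die. Boost the yield once in the parent, using multiplicities of 0.1 for CroV and no more than 0.01 for virophage. Sequence the product to confirm it is yours.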